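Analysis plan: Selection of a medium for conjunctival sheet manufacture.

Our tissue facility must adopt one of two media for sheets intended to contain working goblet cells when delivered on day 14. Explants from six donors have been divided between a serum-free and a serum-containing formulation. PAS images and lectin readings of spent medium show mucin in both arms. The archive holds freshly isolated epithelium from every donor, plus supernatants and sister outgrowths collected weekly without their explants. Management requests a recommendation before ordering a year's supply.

Rationale. The choice will rest chiefly on MUC5AC transcript and full-size protein relative to fresh cells. Outgrowths may stain and release mucin after both have nearly gone, so ranking the existing readings could favor sheets that are merely emptying their stores.

Transcript. We will run RT-qPCR on days 0, 7 and 14. ΔCq will be MUC5AC Cq minus the mean Cq of CYC1, ATP5B, RPL13A and TOP1, once their stability is confirmed. With efficiencies near 100%, the fraction retained is 2^−(culture ΔCq − day-0 ΔCq). A negative will count only when the references and that donor's day-0 target amplify.

Protein. Reduced lysates will be separated on 3–8% Tris-acetate gels and blotted for MUC5AC. We will quantify the smear from about 500 kDa upward per microgram loaded. Bands at 100–200 kDa, MUC2 and MUC6 will not count, since they can linger.

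Storage and secretion. Lysates and supernatants will be assayed separately with UEA-1 lectin, using equal collection intervals and unused-medium blanks. Values will be divided by total cell protein and compared between weeks. Their ratio will not be used, since both may fall. The lectin is not MUC5AC-specific.

Morphology. Round and elongated MUC5AC-positive cells will be tallied separately, with CK13 and MUC1 staining, as supporting evidence.

Decision. A culture passes if transcript remains quantifiable, the smear remains clear, and all four measures hold from day 7 to day 14. Day-0 comparisons will expose first-week losses. Because validated cutoffs are lacking, we will set allowable declines from sister-culture variation and minimum levels from pilot donors before unblinding. We will recommend the medium that passes more consistently within donors, or neither if both fail.

Limits. These criteria have a thin evidence base. They cannot separate goblet cell shutdown from overgrowth, or predict stimulated secretion or recovery after grafting.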